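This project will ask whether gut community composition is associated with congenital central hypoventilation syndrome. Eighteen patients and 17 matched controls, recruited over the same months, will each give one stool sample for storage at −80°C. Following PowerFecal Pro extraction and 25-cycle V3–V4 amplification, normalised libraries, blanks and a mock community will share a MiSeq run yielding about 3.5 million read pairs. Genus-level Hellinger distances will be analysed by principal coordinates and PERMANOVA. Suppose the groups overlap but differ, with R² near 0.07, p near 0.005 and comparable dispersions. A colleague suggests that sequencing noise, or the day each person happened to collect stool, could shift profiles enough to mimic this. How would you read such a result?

Let's follow a profile from the gut to the final statistic. One stool captures a person on one day, but day-to-day variation is usually smaller than variation between people. With both groups recruited over the same months, it should add scatter without pushing patients in a common direction.

Freezing, extraction and PCR then recover some taxa better than others, but both groups pass through the same steps and the same run, with blanks and a mock community to expose gross faults. We finish with roughly 100,000 raw pairs per person. Even if half are lost, a genus at 1% gives 500 reads, with a counting error of roughly 5% of that value, far below typical differences between people.

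Finally, PERMANOVA shuffles labels on profiles that already contain both kinds of noise. Chance alone gives an average R² near 1/34, or 0.03, and reaches our 0.07 only about once in 200 shuffles. Comparable dispersions argue against unequal spread as the explanation.

We would read this as a real, modest association between the syndrome and genus composition. The noise our colleague describes would tend to weaken it. Overlap is expected at this effect size, and the result leaves open whether the link runs through gut motility, diet, treatment or something else.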